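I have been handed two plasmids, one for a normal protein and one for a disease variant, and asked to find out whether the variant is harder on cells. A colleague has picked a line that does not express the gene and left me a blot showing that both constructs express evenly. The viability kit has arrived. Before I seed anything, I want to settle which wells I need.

My protein is absent, but is a paralog doing its work? If so, extra wild type might overload the cells, and a dangerous variant would look no worse. I'll measure the relatives first.

If one is abundant, I need six groups: vector, wild type and variant, each following either control or paralog siRNA. I'll verify knockdown, even expression and healthy vector wells, then normalize within each siRNA to vector.

I'm watching for knockdown to spare the wild-type wells while the variant wells keep dying. That would suggest gained toxicity, because a merely dead protein should match vector.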